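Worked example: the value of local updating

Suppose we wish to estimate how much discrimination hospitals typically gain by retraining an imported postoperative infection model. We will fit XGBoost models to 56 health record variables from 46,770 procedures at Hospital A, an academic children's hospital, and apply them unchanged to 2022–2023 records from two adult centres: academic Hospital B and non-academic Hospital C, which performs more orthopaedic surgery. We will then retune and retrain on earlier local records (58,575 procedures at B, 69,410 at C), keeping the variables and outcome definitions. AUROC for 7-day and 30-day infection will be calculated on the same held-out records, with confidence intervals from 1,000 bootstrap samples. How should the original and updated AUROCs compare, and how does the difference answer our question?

Comparing an imported model with a locally retrained one measures the value of routine updating when the source and destination treat broadly similar patients. The method relies on overlapping predictor ranges and on each variable meaning roughly the same thing at both sites, so that retraining mainly corrects for local practice, recording and case mix.

A children's hospital does not provide that starting point for adult centres. Heart rates normal in infants signal illness in adults, normal adult creatinine would suggest kidney injury in a small child, and procedures and comorbidities differ widely. Trees also cannot extrapolate. Every value beyond the last learned split is treated alike, so age will probably make no distinction between a 30-year-old and an 85-year-old. Identical variable definitions and a large training set do not repair this.

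Some signals, such as inflammatory markers, operation length and urgency, should transfer if included, so the imported model may remain well above chance. However, the age mismatch affects essentially every patient at B and C and is likely to outweigh ordinary differences between hospitals. C's orthopaedic workload could also affect its gain, but that is the sort of variation the study is meant to capture.

The updated AUROCs should therefore be higher at both centres for both outcomes, probably substantially, although the amount cannot be predicted from the design. The difference validly describes the benefit of replacing this paediatric model, but it combines learning adult risk with adapting to a local hospital and will probably overstate the typical gain. Bootstrap intervals capture sampling uncertainty and will not reveal that bias. To answer the intended question, import an adult model: train on B's earlier records and test at C, and vice versa, comparing each with the local model on the same held-out records. Calling that gain typical would require more hospitals.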